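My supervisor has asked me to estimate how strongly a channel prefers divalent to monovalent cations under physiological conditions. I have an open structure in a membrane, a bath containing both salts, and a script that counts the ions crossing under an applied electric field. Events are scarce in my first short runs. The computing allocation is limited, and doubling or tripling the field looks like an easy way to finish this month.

A stronger field could change the very ratio I want. When divalent ions select by blocking monovalent ones, a simulated preference of tens to one near 100 mV can disappear by 200 mV. I will therefore keep the effective voltage, calculated as charge-scaling factor × input field × box height, at about 100 mV or less, and spend the allocation on longer runs and replicates. I will compare ratios only at matched voltage. Few models have been characterized, so I can find my own channel's limit only by running separate voltages and checking whether the block holds.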